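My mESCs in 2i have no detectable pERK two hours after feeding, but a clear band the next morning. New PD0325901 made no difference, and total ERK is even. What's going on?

This is most likely rebound promoted by the CHIR99021 in 2i. Prolonged GSK3 inhibition can raise MEK activity, so pERK returns from about eight hours after feeding despite 1 µM PD0325901. This varies between labs, so check it in your cells. Inhibiting MEK also removes ERK's negative feedback through RAF, SOS, Sprouty and DUSP proteins, so as autocrine FGF4 accumulates overnight, some signal can get past the inhibitor. Feeding removes the FGF4 and replenishes the drug. Your clean two-hour sample and the unchanged result with new PD0325901 both argue against a bad stock.

First compare PD0325901 with and without CHIR at 2, 8 and 24 hours after feeding, using serum/LIF, which supports the cells without CHIR. A band that returns only with CHIR identifies it as the cause.

Dense cultures can make rebound worse, so also try half the seeding density, a generous medium volume and an evening feed. Another possibility is that the effective dose is marginal by morning. Confirm that the final concentration is 1 µM, and add it freshly to the medium you need that day, rather than repeatedly warming a complete bottle.

If CHIR makes no difference, set up parallel wells overnight with your usual conditions, half density, 2 µM PD0325901, and usual 2i plus an FGFR inhibitor such as 100 nM PD173074. Harvest together, alongside a two-hour sample. Loss of the band at lower density and with FGFR inhibition points to autocrine drive. If only the higher dose helps, inhibition is marginal and the drive probably comes from elsewhere, such as LIF or insulin. If nothing shifts it, give a morning well fresh PD0325901 for an hour without changing the medium, and check that the band really is MEK dependent and aligns with ERK at 42 and 44 kDa.

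Include cells taken out of inhibitor for 30 to 60 minutes on the same blot, because a clear band on a long exposure may be a tiny fraction of uninhibited signal. Egr1 or Spry4 qPCR will show whether it has any transcriptional effect.

If the band is comparatively faint, colonies are domed and Nanog is uniform, I would leave routine culture alone. For experiments needing an ERK-off baseline, feed two hours before starting and keep that interval fixed. For longer tests of ERK dependence, use PD0325901 alone in serum/LIF and confirm that pERK stays suppressed throughout, since a response that persists in 2i may still depend on ERK.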